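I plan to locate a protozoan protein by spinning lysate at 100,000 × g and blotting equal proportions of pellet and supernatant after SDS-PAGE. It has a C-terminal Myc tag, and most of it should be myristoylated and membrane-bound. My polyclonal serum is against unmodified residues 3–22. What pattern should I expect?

You're sorting different forms of a molecule into different tubes, then counting them with one selective reagent. A neighbouring attachment can defeat recognition and make something plentiful seem missing. In zebrafish egg sugars, for example, an extra galactose stops a diagnostic enzyme from removing a nearby fucose.

Your attachment is myristate, so the pellet could look nearly empty while a soluble, unmodified minority gives a band. You might call the protein cytosolic.

Be ready for a weak or absent pellet band. N-terminal peptide sera can miss myristoylated protein despite denaturation, even when the immunogen omits Gly2. Only one serum underlies that warning, so test yours against anti-Myc on dilutions of verified myristoylated protein and a Gly2-to-alanine mutant. Meanwhile, read the distribution from an anti-Myc blot.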